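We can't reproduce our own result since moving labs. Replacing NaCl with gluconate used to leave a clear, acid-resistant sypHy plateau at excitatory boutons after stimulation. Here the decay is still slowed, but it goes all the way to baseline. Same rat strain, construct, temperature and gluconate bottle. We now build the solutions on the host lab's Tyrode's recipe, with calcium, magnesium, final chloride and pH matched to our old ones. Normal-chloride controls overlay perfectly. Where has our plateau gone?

I'd suspect less HEPES in the host's Tyrode's. An acid-resistant plateau suggests retrieved vesicles that haven't fully reacidified. They trap bath buffer, so with less of it, even weakened proton pumping in low chloride could finish the job. Normal-chloride recovery barely depends on ordinary HEPES levels, so your controls would still overlay.

1. Compare buffer identity and concentration, then run both complete recipes on sister coverslips, alongside the new one with only the buffer restored. Also try gluconate and non-buffering methanesulfonate, each in 5 and 25 mM HEPES. I'd expect slowing throughout, but a plateau only with gluconate in 25 mM.
2. If the buffers match, compare bicarbonate and potassium, which can also affect acidification, and restore each singly.
3. If the old recipe also fails, suspect chloride carryover on the new rig. Check exchange with dye and lengthen the prewash.

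Confirm any recovered plateau with a low-chloride acid pulse. If it depends on buffer, say so, and report chloride removal as slowing reacidification rather than blocking it.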